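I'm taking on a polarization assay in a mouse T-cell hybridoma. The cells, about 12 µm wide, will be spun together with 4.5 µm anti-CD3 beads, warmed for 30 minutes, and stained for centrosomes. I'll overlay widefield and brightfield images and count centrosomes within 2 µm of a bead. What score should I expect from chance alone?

Any chance baseline depends on where the target can go. One held outside a cell borders only a little cytoplasm, whereas one taken within is surrounded by it.

Ignoring the nucleus, geometry gives roughly 3–5% for an external bead and 20–40% for one just inside. If I assume the former and get the latter, I could mistake random positions for a response.

Jurkat cells can efficiently engulf such beads, so a short distance needn't indicate a synapse. For this hybridoma that's only a suspicion, and I can't choose a baseline until I've checked. I'll stain cortical actin, take z-stacks at 30 minutes, and count engulfed or deeply wrapped beads. If they're rare, I'll measure distances to confirmed external beads in 3D, since a flat overlay can shorten them, and expect a few percent by chance. If they're common, I'll stimulate on coated glass and look for centrosomes centered at that surface.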